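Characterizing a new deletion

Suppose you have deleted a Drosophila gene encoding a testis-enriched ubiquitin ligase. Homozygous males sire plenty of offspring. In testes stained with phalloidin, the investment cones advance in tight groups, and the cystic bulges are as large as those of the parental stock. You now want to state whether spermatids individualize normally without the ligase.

Most people would cite the crosses and staining and answer yes. Yet both can look normal when about half the cysts fail, because successful cysts supply sperm and cones can travel without enclosing anything. How often mutants mislead in this way is unknown, so check yours by transmission electron microscopy.

Cross-section testes from several mutant and matched control males aged two to four days. Since immature cysts normally share cytoplasm, select central cysts with differentiated mitochondria, including an electron-dense major derivative. Use the controls to measure how often unfinished cysts meet these criteria.

Count each cyst once and give it two scores. For enclosure, ask whether each of the 64 spermatids has its own membrane around one axoneme and its mitochondrial derivatives. For clearance, look for large fingers of cytoplasm, which even enclosed spermatids can retain.

Report the defective fractions per male, and call the deletion normal only if both match controls within a margin chosen beforehand. Until then, state only that males are fertile and cone movement appears normal.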